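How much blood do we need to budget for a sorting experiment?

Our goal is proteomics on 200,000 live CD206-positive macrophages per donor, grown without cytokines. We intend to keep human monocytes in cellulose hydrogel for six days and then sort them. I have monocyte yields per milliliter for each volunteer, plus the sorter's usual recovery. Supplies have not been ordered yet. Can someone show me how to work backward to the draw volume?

Accepted answer: Fix the gel chemistry first, because it can change your answer twofold or more. Order phosphorylated nanofibrils. For planning, allow a positive fraction near 0.8, against about 0.4 for the usual carboxylated "anionic" product and about a quarter for sulfated gel. Matching their stiffness will not close that gap.

Autoclave the 0.5% gel, combine it 19:1 with 10× PBS, and combine the result 20:1 with concentrated monocytes so that it stays nearly undiluted. Plate 40–50 µL portions, bring each to 200 µL with medium, and feed with 100 µL on day three.

Then calculate blood volume in milliliters as 200,000 ÷ (monocytes per mL × live recovery from gel × positive fraction × sort recovery). If you assume an overall recovery of one quarter, you need a million monocytes with phosphate, or two million with carboxylate.

These fractions rest on limited evidence, so pilot your own lot and donors, measuring day-six live recovery too. Expect CD163-negative cells with raised IL-1β, and avoid labeling their proteome as conventional M2a.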